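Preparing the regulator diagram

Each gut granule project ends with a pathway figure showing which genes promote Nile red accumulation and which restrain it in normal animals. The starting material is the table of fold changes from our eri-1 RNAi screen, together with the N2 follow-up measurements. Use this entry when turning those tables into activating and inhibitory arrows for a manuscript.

1. Compare log2(knockdown/strain-matched empty vector) between strains before drawing arrows. Many eri-1 effects merely weaken in N2, but expect a few to reverse, sometimes strongly.
2. Separate and retest genes whose confidence intervals lie on opposite sides of zero, because copying their screen signs could invert arrows.
3. Dilute their RNAi bacteria with empty-vector bacteria in eri-1, since recovering the N2 direction implicates depth. Otherwise, compare gut and neuronal knockdown. Both explanations remain unproven.
4. Draw these arrows only after checking a mutant or tissue-specific rescue, because RNAi alone gave conflicting answers.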